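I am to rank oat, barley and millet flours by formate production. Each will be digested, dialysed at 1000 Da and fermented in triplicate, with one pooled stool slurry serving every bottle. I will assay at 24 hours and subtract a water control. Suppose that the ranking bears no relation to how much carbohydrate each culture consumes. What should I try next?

Most people would blame donor variation, but all my bottles share one inoculum. I am less comfortable about calling everything above a blank "production". A total absorbs whatever else contributes to it, and a blank removes only the contributions it shares. Virologists meet this when they score virus-like particles by pelleted protein: a mutant that forms no recognisable particles can give a strong band, probably because protein on membrane scraps sediments too.

My pellet is the final formate, and my scraps would be formate that arrived with the flour. Water brings none of that. Food digests can retain acids even after extensive dialysis, so each flour may be flattered by its own head start. My top producer could be a culture in which formate began high and fell.

So the next run gives every bottle its own baseline, controls included. I will sample immediately after inoculation, centrifuge promptly and freeze the supernatant, then repeat at 5, 10, 16 and 24 hours to catch any early peak. For each bottle I will subtract the starting concentration from the later ones, and then subtract the control's change. I will rank the flours on that net change and report their starting values alongside it.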